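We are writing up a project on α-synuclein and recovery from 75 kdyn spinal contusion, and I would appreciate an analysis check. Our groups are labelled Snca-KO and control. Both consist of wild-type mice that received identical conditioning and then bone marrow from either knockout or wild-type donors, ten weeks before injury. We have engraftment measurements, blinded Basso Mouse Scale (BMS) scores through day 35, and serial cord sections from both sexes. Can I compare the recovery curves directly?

Yes, you can. Direct comparison becomes misleading when mice have altered dopamine signalling, as with constitutive Snca deletion. After injury, those animals can step poorly despite good axon sparing, so they warrant scoring before and after a D1/D5 agonist. Your deletion is confined to marrow-derived cells. The descending dopamine neurons belong to wild-type hosts in both groups, so that reason for a challenge is absent.

Confirm comparable engraftment, baseline scores and impact measurements. Then analyse the drug-free BMS values with a repeated-measures model containing donor genotype, day, their interaction and sex. Report group differences with confidence intervals, and give the proportion of mice reaching plantar stepping, meaning a score of at least 4.

Assess the tissue on coded sections, measuring spared white matter and counting axons and neurons out to about 600 µm from the epicentre. If recipients of knockout marrow score lower, report poorer recovery. If they score higher and retain more tissue, that supports a protective effect of deleting Snca in marrow-derived cells.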